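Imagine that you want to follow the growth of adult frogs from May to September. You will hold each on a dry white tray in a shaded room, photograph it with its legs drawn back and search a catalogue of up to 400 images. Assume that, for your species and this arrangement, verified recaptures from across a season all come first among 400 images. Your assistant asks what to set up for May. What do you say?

Think first about when a dry photograph lets you down. With adult agile frogs in HotSpotter, somewhere between one recapture in twenty and one in five slips below the top position. Holding those animals by the ankles under shallow water brings nearly all of them to the top. The leading explanation is that water takes away little shadows on the skin, which the program otherwise matches.

Now look at what I gave you. Your verified recaptures all come first. Was the catalogue unrealistically small? No, it holds 400 images, the most you intend to search. Does that performance belong to another species, or to different lighting? No, it applies to your animals in your room, over the span you care about. Water could only earn its place by moving true matches up the list, and yours have nowhere higher to go.

So keep the shade, keep the plain surface, and keep drawing the legs back so that their markings stay comparable. Tell your assistant to set up the dry white tray.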